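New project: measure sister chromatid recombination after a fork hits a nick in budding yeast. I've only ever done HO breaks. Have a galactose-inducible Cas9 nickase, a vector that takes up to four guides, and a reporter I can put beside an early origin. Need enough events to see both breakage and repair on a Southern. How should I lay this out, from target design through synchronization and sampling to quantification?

I'd use D10A with all four guides nicking the same strand within about 200 bp, induce in G1, and release into one synchronous S phase. Unlike HO breaks, nicks can simply be resealed, so clustering improves the odds that a fork meets one. Avoid mixing strands, which creates breaks without replication.

Place the cluster 1 to 3 kb from an efficient origin such as ARS607, with guides roughly 40 to 50 bp apart and absent from the donor repeat. D10A cuts the strand paired with the guide. Build one set for each template, because leading-strand nicks tend to give single-ended breaks and lagging-strand nicks double-ended ones. Test guides singly too, as one strong guide is better for mapping ends. Equal sister exchange restores the parental map, so your reporter must yield a new restriction fragment through unequal exchange.

Grow bar1 cells in raffinose at 30°C to an OD600 of about 0.3, maintaining guide selection. Arrest with 50 ng/ml alpha factor for 2.5 to 3 hours, then add 2% galactose for 60 to 90 minutes. Wash and release into galactose with pronase. Collect 50 ml into 0.1% azide on ice before induction and at 0, 20, 30, 45, 60, 90, 120 and 180 minutes, with flow cytometry samples. Add nocodazole after release to prevent a second cycle. Glucose won't remove existing Cas9, so expect some renicking.

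Prepare DNA in agarose plugs, since shearing at forks mimics breakage. Choose a digest separating parental, broken and recombinant fragments between about 1 and 8 kb, and probe each side. Check G1 nicking on an alkaline gel. Include no-guide, G1-held and rad52 controls, with an HO sample as a blotting control.

Quantify three independent time courses by phosphorimager, expressing each band as a fraction of total locus signal and checking losses against an unlinked locus. If breaks are faint, a repair mutant should help them accumulate. If products are faint, use junction qPCR or select recombinants genetically. If they stay scarce despite strong breakage, check whether one guide gives more product per break, since clustered Cas9 might obstruct repair, though that is uncertain in cells.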